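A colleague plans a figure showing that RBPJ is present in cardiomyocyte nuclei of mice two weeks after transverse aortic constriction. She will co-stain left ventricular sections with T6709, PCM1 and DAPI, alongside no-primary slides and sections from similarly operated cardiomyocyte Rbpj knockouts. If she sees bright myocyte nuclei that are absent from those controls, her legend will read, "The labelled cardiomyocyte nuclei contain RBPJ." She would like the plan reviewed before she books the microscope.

The concern with T6709 arises when someone interprets a lack of staining. Sections of resting adult mouse heart are close to blank with it even though they contain RBPJ, and its strong signal after injury comes with little change in total-RBPJ staining. Not every group sees the same pattern, so anyone claiming absence or induction should first compare it with a total-RBPJ antibody on their own resting tissue.

Her claim, however, covers only the labelled nuclei in pressure-overloaded hearts. That is a condition in which T6709 stains well, and her statement holds whatever the unlabelled nuclei contain. What she needs is evidence that the signal is specific and lies in the right cells. The operated knockouts test specificity under the same stress, the no-primary slides reveal background from the tissue and secondary antibody, and PCM1 with DAPI identifies myocyte nuclei.

A second RBPJ antibody is unnecessary for this figure. She should book the microscope, stain with T6709 as planned, and keep the legend as written.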